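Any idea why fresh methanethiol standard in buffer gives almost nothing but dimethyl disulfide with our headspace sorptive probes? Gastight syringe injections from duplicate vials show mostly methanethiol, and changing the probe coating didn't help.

The methanethiol is most likely oxidizing on the probe, especially during hot desorption. Your syringe result shows the standard is largely intact, and the lack of a coating effect points to something shared, such as a steel core or the desorption path. Steel's role is unproven and losses vary between setups, so check yours.

1. Test the path first by loading standard headspace onto an inert-coated sorbent tube suitable for sulfur compounds. Repeat with a clean probe in the desorption path, if your hardware allows. Extra disulfide with the probe implicates its surface.
2. If the probe is responsible, try one glass-encased PDMS stir bar for capacity plus a thin-film SPME device for surface area. Suspend both in the headspace, unstirred, for about 150 minutes at 40 °C, and desorb them in one tube. Inert-coated probes are another option.
3. If both runs give disulfide, replace active liners or traps, and lower the desorption and transfer temperatures as far as carryover permits.
4. If conversion grows with extraction time, sample briefly in nitrogen-flushed vials, and desorb immediately. Dropping to 30 °C may help, but can cost recovery and precision.

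Judge each change by the ratio of m/z 48 to 94 at the respective peaks, using a fresh vial near your working concentration each time.

If conversion persists, keep syringe headspace for methanethiol, or derivatize it when you need more sensitivity. Don't quantify it through the disulfide, since conversion varies, and treat probe results for dimethyl disulfide and trisulfide in real samples as potentially inflated.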